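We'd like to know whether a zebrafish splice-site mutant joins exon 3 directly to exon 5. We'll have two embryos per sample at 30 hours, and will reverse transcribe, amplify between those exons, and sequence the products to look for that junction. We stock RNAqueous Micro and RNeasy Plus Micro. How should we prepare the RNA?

Small preparations can retain material that a cleanup was meant to remove, but it misleads only if it can imitate the answer. In expression assays genomic DNA does so, inflating the estimate. RNAqueous Micro leaves some even after a second DNase digest, while RNeasy's gDNA Eliminator column leaves just traces, visible with a multicopy repeat assay lacking reverse transcription. The reason is unknown.

Your answer, though, is a sequenced junction. Genomic DNA may be present, and may even amplify, but it still has the introns and exon 4 between your primers. It cannot supply that join. Use either kit as directed, and sequence your products. You need no extra digest or repeat assay.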